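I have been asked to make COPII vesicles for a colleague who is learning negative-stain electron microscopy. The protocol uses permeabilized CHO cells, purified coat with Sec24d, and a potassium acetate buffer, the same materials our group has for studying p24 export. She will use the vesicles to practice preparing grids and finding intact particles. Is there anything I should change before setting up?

The buffer makes me pause, because acetate occupies the cargo-binding B site in human Sec24a crystals grown in 500 mM acetate. It might also compete with cargo or drugs during budding, so I would choose chloride if I were measuring binding at that site.

But these vesicles are for grid practice. Nobody will measure p24 capture or its inhibition, and nothing she needs depends on a B-site readout. Acetate buffers support budding well. I will follow the protocol as written and prepare her vesicles in potassium acetate.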